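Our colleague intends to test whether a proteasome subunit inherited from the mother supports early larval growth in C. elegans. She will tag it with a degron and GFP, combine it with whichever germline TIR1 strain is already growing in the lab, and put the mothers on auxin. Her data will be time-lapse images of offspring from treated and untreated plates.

The driver deserves a deliberate choice. For the ribosomal protein RPS-26, treating mothers depletes hatchlings with sun-1p::TIR1 but not with a gld-1p::TIR1 line. Her subunit may behave differently, but she risks comparing two undepleted groups.

She should try sun-1p first, giving mothers 250 µM auxin for 24 hours from L4 and hatching the embryos without it. She should then compare GFP per pixel at hatching with same-strain untreated controls. RPS-26 falls by only about a tenth, so she needs plenty of larvae. I recommend analysing growth only after her own protein shows a drop.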